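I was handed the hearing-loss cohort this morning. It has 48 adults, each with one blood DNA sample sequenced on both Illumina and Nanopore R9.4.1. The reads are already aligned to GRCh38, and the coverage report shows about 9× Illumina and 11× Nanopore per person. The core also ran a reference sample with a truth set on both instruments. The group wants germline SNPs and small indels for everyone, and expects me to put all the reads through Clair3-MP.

Is there any reason to leave reads out? There would be if the Illumina data were good enough alone. At 20× or 30× Illumina, a thin layer of Nanopore reads brings weak candidates and conflicting indel alleles in repeats, which can double or triple the error.

These samples have 9× Illumina, well under the rough dividing line of 15×. At that depth, many heterozygous sites have only a read or two supporting one allele. The main problem is a shortage of evidence, and even shallow Nanopore data relieve it. I will call jointly, as the group expects.

1. I will confirm that each pair of alignment files belongs to the same person, and record both depths.
2. I will choose the Clair3-MP model for Illumina with R9.4.1 reads, and make sure that our reference sample was excluded from its training.
3. I will downsample that sample to 9× Illumina and 11× Nanopore, then call each platform alone and both together. The better single-platform callset will be my baseline.
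4. I will score SNPs and indels separately, across the genome and within homopolymers, tandem repeats and duplications.
5. I will compute (1 − joint F1)/(1 − baseline F1) for each category, looking for values below one. Overall, I expect to remove something like half the error.
6. With that confirmed, I will run all 48 people with the same settings and deliver the joint calls for both variant types.

The reference run is worth doing because experience differs between labs, and the 15× figure rests on limited evidence. Nothing about these samples calls for a change of plan, though, so I will start preparing the jobs with both sets of reads.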